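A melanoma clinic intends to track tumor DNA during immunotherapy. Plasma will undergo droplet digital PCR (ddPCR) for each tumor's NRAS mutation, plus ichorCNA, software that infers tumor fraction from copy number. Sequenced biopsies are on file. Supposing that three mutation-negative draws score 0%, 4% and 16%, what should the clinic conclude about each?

**Does 4% measure tumor DNA?**

That depends on the local floor, because ichorCNA flattens near 5% in some datasets, though not in many others. Run known low-burden patient plasma and healthy plasma outside the reference panel. Report scores on any plateau as unquantifiable.

**Does 0% exclude it?**

No. Samples containing tumor DNA can score zero.

**Does ddPCR overrule 16%?**

No. In RAS/BRAF-mutant colorectal cancer with liver spread, some ddPCR negatives exceed 5%. How often melanoma DNA is truly missed is unsettled. If 16% clearly exceeds the floor, look for the biopsy's copy number pattern in plasma. Report a match as supporting tumor DNA, and anything else as unresolved.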